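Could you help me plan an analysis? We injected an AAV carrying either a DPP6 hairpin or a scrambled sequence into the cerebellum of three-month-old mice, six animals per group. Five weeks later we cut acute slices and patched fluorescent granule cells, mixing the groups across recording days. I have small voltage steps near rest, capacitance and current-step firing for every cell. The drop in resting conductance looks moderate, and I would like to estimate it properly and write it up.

Your step currents reflect whichever channels were open at rest on the day each neuron was patched. That becomes a problem in dissociated cultures from pups, where granule neurons are still changing electrically at 8–10 days in vitro. Limited evidence indicates that DPP6 knockdown has a much smaller effect then, which matched controls cannot repair, so one waits until days 14–18 and confirms stability.

Your mice were adults before the virus went in, and the slices were acute. Their granule cells had long since matured, so there is no developmental plateau to wait for. Analyse the data you have in the standard way.

1. Apply the same seal and access resistance criteria to both groups.
2. Calculate G = ΔI/ΔV for each cell from the steady currents near rest.
3. Average within each mouse, since the animal received the treatment, and report the group difference with a confidence interval.
4. Summarise capacitance, resting potential and threshold current in the same way.

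With the usual confirmation of knockdown and specificity, a moderate reduction can be reported as it stands.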